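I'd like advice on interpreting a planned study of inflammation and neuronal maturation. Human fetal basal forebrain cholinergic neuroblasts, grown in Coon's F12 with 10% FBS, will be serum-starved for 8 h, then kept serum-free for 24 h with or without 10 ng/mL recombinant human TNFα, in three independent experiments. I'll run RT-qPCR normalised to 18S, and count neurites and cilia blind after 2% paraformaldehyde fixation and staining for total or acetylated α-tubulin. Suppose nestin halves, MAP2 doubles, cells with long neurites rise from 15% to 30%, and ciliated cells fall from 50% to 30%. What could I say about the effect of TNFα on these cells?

Because your readouts are proportions and population averages, I would first consider whether TNFα could kill some serum-starved cells and leave a more mature-looking remainder. To raise long-neurite cells from 15% to 30% by selection alone, it would have to remove at least half the culture while sparing every cell with a long neurite. That would be conspicuous, and it is unlikely at 10 ng/mL for 24 h, since TNFα usually induces NF-κB survival signalling and kills poorly unless that protection is blocked. Your controls share the starvation, and cell counts per field in the same images would reveal a loss that large.

I would also consider whether fewer cilia simply means that cells have re-entered the cycle. That would require roughly an extra fifth of the population to start cycling without serum, which fits poorly with falling nestin, rising MAP2 and longer neurites.

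You could therefore say that, under serum-free conditions, 24 h of TNFα shifts these neuroblasts towards a more differentiated neuronal phenotype, supported by both transcript levels and morphology, while reducing the proportion bearing a primary cilium by 20 percentage points. Report the ciliary change as a parallel effect, since the design doesn't show whether it causes or follows the others. Claims of functional or specifically cholinergic maturation would need further measurements, such as excitability or ChAT expression.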